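A recording pipette leaks a little solution as it approaches a neuron. I've been reading that in rat hippocampal slices, paired pipettes can find far fewer connections than optical recording does, possibly because leaked ATP and GTP suppress transmission. The traces look clean regardless.

In the parasite Toxoplasma, an abundant, tight-binding lipid probe can create the bright spot that it labels, probably by tying up the lipid and stalling the maturation of secretory granules. Growth stays normal. One method hides something and the other adds something, but both change a healthy-looking specimen in the course of examining it.

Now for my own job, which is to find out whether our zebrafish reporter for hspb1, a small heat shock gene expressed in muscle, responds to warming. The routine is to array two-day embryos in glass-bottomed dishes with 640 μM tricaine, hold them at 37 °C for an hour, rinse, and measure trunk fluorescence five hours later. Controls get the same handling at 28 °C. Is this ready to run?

Here too, a solution used for convenience reaches the working tissue in every group, so whatever it changes will pass for normal biology. Tricaine corresponds to the pipette leak, and muscle activity to transmission. Healthy embryos would reassure me no more than growing parasites should. If this promoter depends on contraction, I'll underestimate its response and perhaps record it as insensitive to heat.

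There is a specific reason to suspect that. Mild heat appears to induce the related hspb11 reporter by making muscle hyperactive, and tricaine during that single hour removes the response. Whether hspb1 behaves likewise needs testing, so the plan isn't ready yet.

I'll add heated and unheated groups without tricaine, making four groups of 20–30, and calculate fold induction within each pair. Similar increases would clear the routine. If the drug shrinks the increase, future embryos will move freely during induction and be anesthetized only for measurement.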